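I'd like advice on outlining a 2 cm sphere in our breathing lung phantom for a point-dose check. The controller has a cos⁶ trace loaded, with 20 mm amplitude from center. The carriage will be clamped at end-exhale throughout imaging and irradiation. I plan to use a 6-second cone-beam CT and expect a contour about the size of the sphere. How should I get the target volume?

Most people would simply contour the fast scan, and here that is right. A 6-second scan can lose most of a small target's motion envelope when the motion is large and exhale-weighted, which calls for a scan of about 60 seconds. Your carriage is clamped for both imaging and irradiation, so there is no path to miss, and a sphere-sized contour is correct. Threshold at −600 HU, tidy the edge at level −375 HU and width 625 HU, and use that volume for your dose check.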